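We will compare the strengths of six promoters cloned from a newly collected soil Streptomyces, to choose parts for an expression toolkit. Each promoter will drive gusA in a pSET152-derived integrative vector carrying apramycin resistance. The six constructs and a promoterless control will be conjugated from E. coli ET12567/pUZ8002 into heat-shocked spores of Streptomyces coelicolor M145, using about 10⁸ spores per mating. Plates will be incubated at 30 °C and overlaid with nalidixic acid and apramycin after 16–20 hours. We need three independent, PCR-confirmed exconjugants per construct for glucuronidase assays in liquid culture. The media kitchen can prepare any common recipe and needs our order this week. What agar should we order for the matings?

The promoters come from a new soil isolate, but the organism that has to grow and mate on these plates is S. coelicolor M145. Whatever unusual nutritional preferences the isolate has, they will not travel with a few short promoter fragments. I am therefore choosing a medium for a standard recipient, donor and integrating vector, which points toward mannitol soya flour agar with magnesium.

I should still consider whether anything in the constructs argues against it. Mannitol or soy components might alter promoter activity, but strength will be measured later in liquid culture, after the exconjugants have been purified. A strong promoter could impose some burden through gusA, although glucuronidase is generally well tolerated, and apramycin resistance has its own promoter. The opacity of soy agar might hamper color scoring, but these colonies will be identified by selection and PCR.

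Transfer itself also looks routine. The methylation-deficient donor avoids the methyl-specific restriction of M145, and the recipient has the attachment site that pSET152 needs. Nalidixic acid should suppress the donor after an adequate overnight mating. With about 10⁸ spores per mating, I expect far more than three exconjugants per construct, so optimizing salts or comparing media would buy very little. Magnesium can weaken aminoglycoside activity somewhat, but the usual 10 mM favors conjugation while remaining compatible with a normal apramycin overlay.

I would order mannitol soya flour agar, also called MS or SFM, containing 20 grams each of mannitol, soya flour and agar per liter of tap water, with sterile MgCl₂ added to 10 mM after autoclaving. The plates should be poured without antibiotics, since those arrive in the overlay, and two liters will comfortably cover the seven matings with replicates. My only precaution is to dry the plates well enough that the mating mixture and overlay soak in evenly, keeping independent colonies separate. I am very confident that this medium will supply the exconjugants you need.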